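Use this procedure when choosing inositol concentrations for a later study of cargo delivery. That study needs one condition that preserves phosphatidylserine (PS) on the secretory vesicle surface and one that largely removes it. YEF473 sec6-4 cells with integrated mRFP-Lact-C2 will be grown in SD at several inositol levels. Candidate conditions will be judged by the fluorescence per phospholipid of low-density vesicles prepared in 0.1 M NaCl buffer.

1. Pair the parent with PS-free cho1Δ cells at every inositol level. In SD, their vesicles give roughly two-thirds of the parental signal, so bright samples can lack exposed PS. Inositol's effect on this background remains to be determined.

2. Add 1 mm-scale supplements uniformly: if cho1Δ needs ethanolamine, give every culture 1 mM so that they stay comparable.

3. Use YPDA wherever defined inositol is unnecessary, because its background is four- to fivefold lower.

4. Choose a condition reproducibly well above its own cho1Δ reading as PS-preserving, and one near its own reading, if any, as PS-depleted.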